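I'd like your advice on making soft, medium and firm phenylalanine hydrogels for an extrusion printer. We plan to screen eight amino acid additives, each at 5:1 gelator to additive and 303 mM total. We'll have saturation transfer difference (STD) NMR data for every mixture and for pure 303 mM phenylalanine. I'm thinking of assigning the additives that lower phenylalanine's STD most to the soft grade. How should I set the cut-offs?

Set them on storage modulus from rheology. Phenylalanine STD goes down with additives that firm the gel, soften it or do neither, so your ranking could put a firm gel in the soft grade. The stakes are large, as stiffness can rise by roughly three-quarters or fall by more than half.

To make the NMR useful, add a plain gel at about 253 mM, matching the phenylalanine in your mixtures. Age everything for 24 hours in D₂O. Measure dissolved phenylalanine against a coaxial standard, and take the initial slope, STDmax × k, from a fit to STD(t) = STDmax[1 − exp(−kt)].

Where a slope comes within about 10% of this control, regard the drop as dilution or noise. Lower slopes with more dissolved gelator identify candidates to test for your soft grade. Lower slopes without more dissolved make net displacement unlikely. Examine those gels for incorporated additive by wet-gel carbon-13 cross-polarisation magic angle spinning, with diffraction to spot separate crystals.

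Then run all eight mixtures and the control under identical rheometer conditions, and assign grades from those moduli.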